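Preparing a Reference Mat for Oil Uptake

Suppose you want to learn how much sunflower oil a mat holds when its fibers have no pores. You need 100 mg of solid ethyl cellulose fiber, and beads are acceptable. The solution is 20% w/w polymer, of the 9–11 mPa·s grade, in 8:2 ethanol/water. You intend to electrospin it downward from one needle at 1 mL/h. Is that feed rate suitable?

The reference fibers must be solid, and slow feeding makes solid fibers. Staying at a customary rate becomes a handicap when you need grams of material or a porous structure. For those purposes, this solution can be spun downward in short runs at 150 mL/h, beyond the unsteady range of about 10–30 mL/h. Here, the resulting pores would defeat the purpose of the reference. The drawbacks of slow feeding, beads and low output, are both tolerable for this 100 mg sample. Spin at 1 mL/h as intended.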